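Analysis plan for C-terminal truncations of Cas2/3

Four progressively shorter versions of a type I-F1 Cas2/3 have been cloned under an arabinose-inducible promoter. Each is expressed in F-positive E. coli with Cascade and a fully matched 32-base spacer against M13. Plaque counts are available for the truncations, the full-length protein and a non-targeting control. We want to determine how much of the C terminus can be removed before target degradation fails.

M13 plaque counts can fall through type I-F1 Cascade binding alone, so equal protection across truncations would not show that any remains active. This is documented for one system, and we will check ours using the crRNA alone, with Cas2/3, with Cascade, and with both. If Cascade suffices, plaques will play no part in locating the boundary.

The boundary will come from transforming each strain with a multicopy protospacer-and-PAM plasmid and, in parallel, a non-target plasmid. Dilutions will be plated with inducer and selection for every plasmid on at least three independent occasions. The score will be non-target divided by target colonies per microgram.

Because Cascade itself partly blocks transformation, a truncation will count as functional only if it scores clearly above Cascade alone. Full-length protein provides the upper reference and must be separated from that baseline well beyond replicate scatter.

Constructs on either side of the boundary will then be purified and tested for ATP-dependent, target-specific degradation, using a metal that supports the full-length nuclease.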